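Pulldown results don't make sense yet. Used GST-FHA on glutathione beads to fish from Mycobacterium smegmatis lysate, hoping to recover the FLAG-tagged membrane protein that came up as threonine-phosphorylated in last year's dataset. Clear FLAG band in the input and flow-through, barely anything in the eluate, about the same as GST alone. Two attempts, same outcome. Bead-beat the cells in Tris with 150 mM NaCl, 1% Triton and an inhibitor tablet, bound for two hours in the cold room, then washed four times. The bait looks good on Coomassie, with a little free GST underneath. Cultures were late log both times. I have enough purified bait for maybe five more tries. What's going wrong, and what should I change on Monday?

I suspect the phosphate is being lost in the lysate, especially if your tablet only inhibits proteases. Otherwise, occupancy is low, binding is weak or this FHA doesn't recognize the site.

1. On Monday, lyse cold with added phosphatase inhibitors (10 mM fluoride, 20 mM glycerophosphate) and 10 mM EDTA, since PstP is metal dependent.
2. Before spending bait, immunoprecipitate with anti-FLAG and blot for phosphothreonine, comparing old and new buffers. If both are negative, check by Phos-tag and match last year's growth conditions.
3. Once you see phosphorylation, use concentrated lysate, wash twice quickly and boil the beads. Include GST alone and a phosphatase-treated sample without inhibitors.

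If phosphorylated protein still won't bind, test the site as a phosphopeptide or try another FHA. A little free GST is harmless.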